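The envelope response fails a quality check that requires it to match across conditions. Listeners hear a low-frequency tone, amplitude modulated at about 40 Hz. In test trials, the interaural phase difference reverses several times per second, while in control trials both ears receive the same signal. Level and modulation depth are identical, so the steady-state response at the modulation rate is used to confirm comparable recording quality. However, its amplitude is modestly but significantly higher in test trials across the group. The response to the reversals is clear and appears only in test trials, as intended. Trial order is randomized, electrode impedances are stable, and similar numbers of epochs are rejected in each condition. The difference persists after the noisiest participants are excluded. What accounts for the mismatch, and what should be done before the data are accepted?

The likeliest cause is a harmonic of the reversal response landing on the modulation frequency. Reversals are normally placed at envelope minima, making the modulation rate an exact multiple of the reversal rate. For example, 6.8 reversals per second puts the sixth harmonic at 40.8 Hz, where it combines with the envelope response in test trials only. This may raise the measured amplitude, even though an isolated phase change can briefly suppress the 40 Hz response.

The envelope response may also depend on interaural phase itself, since binaural neurons contribute to it. Neither cause implies poor recording quality, and two checks help separate them:

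- Inspect the existing test spectra at the neighboring harmonics (34.0 and 47.6 Hz in this example). Peaks comparable in size to the mismatch favor overlap, though they do not prove it. Subtract the control waveform from the test waveform too, looking for a transient after each reversal. A steady 40 Hz difference favors a sustained effect of interaural phase.
- Record a few listeners with a fixed interaural phase difference of the same magnitude. If the increase remains, interaural phase explains it. If it disappears, the reversals are responsible, through overlap or by briefly perturbing the ongoing response.

Before accepting the data, replace the amplitude-matching criterion. Compare residual noise between conditions in nearby bins that exclude reversal harmonics, and require a detectable envelope response that is reasonably stable across early and late control trials. Because trials were randomized, those controls sample the same recording conditions as the tests. If these checks pass, accept the data and document the revised criterion, without waiting for the extra recordings.

Use only control trials to measure envelope coding. Avoid correcting test amplitudes by subtracting an estimated harmonic amplitude, because the components add according to their phases. Changing or jittering the reversal rate will not reliably remove the overlap either, as long as reversals stay locked to envelope minima. If you want to keep the matching check in future recordings, double the modulation rate to about 80 Hz with the same reversal rate. The harmonics have largely faded there, making the comparison safer.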